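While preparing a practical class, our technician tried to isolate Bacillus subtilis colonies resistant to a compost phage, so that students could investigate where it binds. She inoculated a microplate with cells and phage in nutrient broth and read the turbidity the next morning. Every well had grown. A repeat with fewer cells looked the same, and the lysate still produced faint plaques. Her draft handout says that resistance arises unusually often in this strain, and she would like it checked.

Growth in every well does not establish resistance. She should retest purified survivors beside the parent. Resistant survivors would suggest too many cells per well, whereas sensitive ones would mean that her conditions let ordinary cells escape.

Medium can cause such escape by limiting receptor display. Pseudomonas aeruginosa PAO1 growing in LB has only about a tenth of the Psl it displays in acetate minimal medium, and LUZ24-like phages select mutants lacking that receptor in the latter. Reports from other laboratories disagree, so she needs to check Bacillus directly.

She should follow 10⁵ CFU/mL for a day in her broth and in suitable defined media, each with and without an equal number of phage. She should pick a medium that clears visibly and gives a small infected-to-control ratio of curve areas, then use it from preculture through restreaking and binding tests.

Only then should she challenge 90 wells, each containing N cells and 10⁸ PFU. Once N is adjusted to leave K clear wells, between 20 and 80, mutant frequency is −ln(K/90)/N.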